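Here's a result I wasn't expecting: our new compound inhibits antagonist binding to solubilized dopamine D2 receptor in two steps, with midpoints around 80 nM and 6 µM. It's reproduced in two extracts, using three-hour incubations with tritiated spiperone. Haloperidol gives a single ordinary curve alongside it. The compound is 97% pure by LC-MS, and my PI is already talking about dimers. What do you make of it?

The two steps look real, but they don't establish dimers. I'd check these in order:

1. One step may be an artifact, probably the weaker, through aggregation, micelle effects or displacement of nonspecific binding. Repeat with spun compound, doubled detergent and butaclamol blanks throughout.

2. If it's an agonist, surviving G protein coupling could give two affinities. Adding 100 µM GTPγS should merge them.

3. The compound may inactivate soluble receptor. Preincubate at 30 µM, desalt, and check recovery against vehicle.

4. Spiperone may not have equilibrated, so compare three hours with overnight.

If the extract is from tissue, mask 5-HT2A sites with ketanserin. A competitive impurity alone wouldn't give two steps.

If both survive, vary spiperone concentration and measure its dissociation with compound present to test for allostery. Dimers would still need physical evidence.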